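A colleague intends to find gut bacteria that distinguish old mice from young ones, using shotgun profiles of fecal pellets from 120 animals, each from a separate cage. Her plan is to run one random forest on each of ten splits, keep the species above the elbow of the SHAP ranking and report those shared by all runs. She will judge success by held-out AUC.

Good AUC could conceal a depleted shortlist. In human gut case-control metagenomes, SHAP predicts about as well as Gini importance under this rule, yet leaves a smaller or even empty consensus.

She should begin with Gini, averaged over 20 forests per split, and retain the species that clear the elbow all ten times. As laboratories disagree and mice may behave differently, she should also tally both metrics' shared species from those forests, at their elbows and at one common length. Barring a contrary result there, I recommend reporting the Gini set.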